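Read hastily, a stronger PGP9.5 band from an injured mouse heart means that nerves have grown. But heart muscle makes most of this supposed nerve marker, and makes more after an infarct. The band can strengthen while nerves disappear.

Similarly, skin disease after gene deletion with OX40-Cre seems to implicate T cells, the line's advertised target. Yet deletion also occurs in the epidermis, which may itself be responsible. In both cases, the tissue's own bulk carries a label thought to belong to a minority.

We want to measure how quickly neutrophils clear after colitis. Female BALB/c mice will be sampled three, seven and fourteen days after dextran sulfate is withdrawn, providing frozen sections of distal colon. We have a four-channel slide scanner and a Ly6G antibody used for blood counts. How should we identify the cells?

Again we seek a minority among abundant neighbours, whose signal could dominate if they share the chosen marker.

| Tool | Credited cells | Overlooked cells |
|---|---|---|
| PGP9.5 | Nerves | Heart muscle |
| OX40-Cre | T cells | Epidermis |
| Ly6G | Neutrophils | Distal colonocytes |

Distal colonocytes are known to make plentiful Ly6G RNA and protein without inflammation, whereas proximal ones make little or none. With Ly6G alone, regrowing epithelium could resemble neutrophils that refuse to leave.

Unlike a blot, a section lets us assign signal cell by cell. Combine an independent marker, neutrophil elastase, with E-cadherin and DAPI. Mark the epithelial cells first, and count elastase-positive cells that lack E-cadherin, resolving overlaps by eye. Keep the distance from the anus constant at every time point, and include healthy distal colon, which should yield almost none.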